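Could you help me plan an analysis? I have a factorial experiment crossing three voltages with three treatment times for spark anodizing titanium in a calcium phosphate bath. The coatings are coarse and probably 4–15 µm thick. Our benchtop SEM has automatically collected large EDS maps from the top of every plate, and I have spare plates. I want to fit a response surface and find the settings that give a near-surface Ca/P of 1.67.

Fit your model to ratios from polished sections. A large map reduces noise, but every pixel still views rough material from above. Such readings may exceed section values by up to about 0.5. Because voltage and time change the coating, that offset can vary across your design and move the optimum. No single correction will fix it.

Start with thin-film diffraction for all nine conditions. Then cut the spares at right angles to the surface, embed them in conductive resin, polish, and check that the edges survived.

Acquire at least three lines per condition from metal to resin, at 12 kV and about three points per micrometer. The outer layer begins where titanium falls and calcium and phosphorus plateau, and ends where both drop. Take its last 2 µm, or less if it is thinner, skipping voids. Each line's ratio is mean Ca atomic percent over mean P atomic percent.

Model the condition means. This approach has only modest validation, so compare the optimum with diffraction. Report the maps too, as polishing can leach calcium salts.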